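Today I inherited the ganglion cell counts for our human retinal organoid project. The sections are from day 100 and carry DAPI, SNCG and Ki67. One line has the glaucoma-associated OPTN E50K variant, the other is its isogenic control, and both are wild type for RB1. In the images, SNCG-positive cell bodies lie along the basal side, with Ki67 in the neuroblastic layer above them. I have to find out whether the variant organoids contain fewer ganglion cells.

I will count SNCG-positive cell bodies as ganglion cells directly from the existing images. I would need a cone marker in the same cells if these organoids lacked RB1, because proliferating cone precursors can then express SNCG and swell the count. Both lines have intact RB1, so that source of error is absent, and the basal staining fits ordinary ganglion cells. I will sample sections evenly, score them blind to genotype, and compare numbers per organoid and fractions of total nuclei. There is no reason to restain.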